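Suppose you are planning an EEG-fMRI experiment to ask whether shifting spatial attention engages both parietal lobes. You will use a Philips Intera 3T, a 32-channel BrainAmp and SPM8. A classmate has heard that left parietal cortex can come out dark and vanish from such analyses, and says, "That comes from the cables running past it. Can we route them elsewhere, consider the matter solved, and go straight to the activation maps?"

Your classmate is right about the darkening, which people have met at the bench with this equipment. But cables are only one possible cause. The cap or uneven coil sensitivity could be responsible, so rerouting might change nothing.

Think about the cost of being wrong. SPM drops any voxel that fails to exceed 80% of the global mean in every volume, and one participant's loss becomes the whole group's. Untested cortex then looks silent, and bilateral attention looks right-sided.

So lay the individual and group masks over the anatomy, calculate parietal coverage, and match holes against the mean images. Where usable signal was excluded, take each person's normalised, smoothed mean, M, and the average across people, G. Multiply their smoothed volumes by G / M, avoiding near-zero denominators, then refit and recheck. This is serviceable, though not demonstrably better than altering the mask. It leaves shared darkening in place and scales noise too, so compare temporal signal-to-noise ratio across hemispheres.

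Move the cables if you wish, but build your plan on checking coverage first.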